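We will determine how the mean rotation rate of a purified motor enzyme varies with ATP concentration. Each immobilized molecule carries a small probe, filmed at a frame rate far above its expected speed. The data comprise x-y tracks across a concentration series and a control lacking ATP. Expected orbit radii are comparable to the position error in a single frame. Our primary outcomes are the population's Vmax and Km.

With orbits about as small as the position error, many working motors will appear as filled clouds. Visible rings may be a slow minority, and analyzing them alone could depress Vmax without disturbing Km or fit quality. Extending angle tracking to the clouds would also bias speeds downward, because false center crossings lose revolutions. Directional spectra will therefore determine both inclusion and speed.

1. We will track all probes, including controls, excluding pairs identified by brightness or orbit radius and tracks that jump between probes.
2. We will compute the two-sided power spectrum of z = x + iy, with F denoting power in the motor's direction and R the reverse.
3. Each score will be sum(F − R)/sum(F + R). Sums will run from the lower of 10 Hz or 5% of the typical rate to half the frame rate.
4. Where a probe pauses, a robust piecewise fit to its angle trace will identify the longest stretch above one-third of its maximum speed.
5. The center of a Gaussian fitted to F − R for that stretch will give revolutions per second.
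6. Inclusion will initially require scores of at least 0.15 overall and 0.2 while spinning, and a Gaussian area of at least 80% of the difference spectrum's area. No ring is required.
7. We will plot score against apparent angular speed, expecting symmetry around zero without ATP and a one-sided tail with it. We will tighten thresholds until almost no controls pass and mirror them to estimate false positives.
8. Mean accepted speeds will be fitted to v = Vmax[ATP]/(Km + [ATP]).

Evidence on the size of the bias is limited, so we plan two checks. Comparing angle and spectral speeds on clean probes, with at most 2% of points within one-third of the fitted radius, will test the estimator. Comparing spectral speeds between clean probes and the remaining rotors will test selection.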